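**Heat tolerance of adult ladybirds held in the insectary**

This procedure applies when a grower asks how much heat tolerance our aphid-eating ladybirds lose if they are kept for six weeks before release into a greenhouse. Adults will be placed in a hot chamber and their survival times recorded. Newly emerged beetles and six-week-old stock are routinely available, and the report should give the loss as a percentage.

1. Pilot five ages together, sampling the first week closely. In C. elegans, stress resistance can rise before falling, so the youngest adults can conceal a decline. Results differ between labs, and the ladybirds' peak age should be treated as unknown.
2. Repeat with a second stressor, because age rankings can depend on the challenge.
3. Take the age with the longest heat survival as the baseline, since decline starts there. Keep newly emerged beetles if they are at that peak.
4. Report the loss as 100 × (1 − six-week median survival ÷ peak median survival).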